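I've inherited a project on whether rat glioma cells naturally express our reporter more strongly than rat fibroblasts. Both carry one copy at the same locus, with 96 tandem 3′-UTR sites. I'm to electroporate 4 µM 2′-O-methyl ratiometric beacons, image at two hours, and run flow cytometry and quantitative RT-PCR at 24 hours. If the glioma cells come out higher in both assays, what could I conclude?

The usual objection would be copy number or insertion site, but those are matched. What bothers me is that I would be describing natural behaviour using only cells whose working machinery I had touched.

An aid to measurement can act on living samples, and need not act equally on all of them. Pacing heart cells electrically, to standardise their rate, can hide inherited differences in beat duration, probably because the stimulus arrives before their voltages drift apart.

My shared intervention is the beacon. If it lifts expression more in the glioma cells, I could mistake a response to probe for a property of the tumour line. Both assays would agree, since both would sample altered cells. I could conclude only that the lines differ after loading.

These beacons do raise mRNA and protein in human fibrosarcoma cells at 1.6 µM and above, probably by prolonging transcript life, yet leave hamster ovary cells unaffected. For my lines it remains a suspicion. I'll titrate each from 0.05 to 5 µM against coding-region FISH at five hours, and choose the lowest dose on the detection plateau, perhaps 0.4–0.8 µM. Separately, I'll require mRNA and protein at 24 hours to match each line electroporated without probe.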